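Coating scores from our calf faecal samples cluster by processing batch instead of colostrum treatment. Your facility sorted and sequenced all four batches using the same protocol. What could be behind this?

The likeliest cause is day-to-day variation in staining and sorting. Even under one protocol, antibody lot, bacterial load and gate placement can change fraction purity, shifting every score in a batch. First, though, tabulate batch against treatment, calf age, farm and storage time. If batches followed collection order, the clustering could be biological, because both the microbiota and maternal antibody coating change quickly in young calves.

The next candidate is reagent contamination, which hits low-yield positive fractions hardest, followed by differences between extraction or sequencing runs, including depth. Unequal depth between a sample's two fractions may shift its scores even after rarefying.

To separate these, ask us for each batch's flow plots, sorted cell counts, reagent lots and any purity checks or blanks, and ordinate each fraction separately. Shifts in percentage positive or purity suggest sorting. Clustering mainly in the positives, driven by taxa found in blanks, suggests contamination. If unsorted samples also cluster, look at the calves, storage, extraction or sequencing. For depth, calculate each sample's log2(positive reads/negative reads) before rarefying, plot it by batch and treatment, and test it against the scores by PERMANOVA.

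Provided treatments are spread across batches, the data are probably usable. Remove contaminants, filter low-count taxa, recalculate scores, and model treatment with batch and age as covariates, with and without that depth ratio, adding calf as a random effect for repeat samples. A treatment effect can still sit beneath batch clustering.

If treatment and batch coincide, no correction can separate them. In that case, re-sort spare aliquots with treatments mixed across days, including one pooled reference and a blank each day.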